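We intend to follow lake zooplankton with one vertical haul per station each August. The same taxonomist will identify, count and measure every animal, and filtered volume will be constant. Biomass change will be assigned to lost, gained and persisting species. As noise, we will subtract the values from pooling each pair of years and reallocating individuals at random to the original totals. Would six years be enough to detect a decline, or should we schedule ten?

Changes of identifier often create false turnover, but you have one taxonomist throughout. The schedule depends more on the fact that your noise estimate spans the interval over which you expect change. Any control that grows along with the effect will cancel it, and waiting longer only enlarges both.

Here a poorer late haul remains just as poor in numbers after reallocation. A decline shared evenly among species would leave an expected excess of zero at six years and at ten, and you might call the lake stable.

Replace the correction first. Divide each haul's individuals randomly into A and B, drawing the number in A from a Poisson distribution centred on half the count and allowing neither half to be empty. The partitions of A against B and B against A are your zero-year point. Follow A to A and B to B through time, and test whether the components depart from that point as the lag grows.

I would schedule ten years, which allows five starting years and long lags, although I can't promise power without knowing your variability. Support for halves as replicates is limited and comes from grassland. Plankton can be patchy, so take duplicate hauls at a few stations in the first season and see whether their halves differ more between hauls than within them.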